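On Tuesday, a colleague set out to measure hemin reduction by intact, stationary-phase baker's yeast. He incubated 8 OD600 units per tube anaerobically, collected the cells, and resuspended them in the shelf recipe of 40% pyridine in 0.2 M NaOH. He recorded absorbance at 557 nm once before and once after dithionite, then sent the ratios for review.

These ratios probably overstate reduction. Exposing yeast to 40% pyridine drives the ferrous peak upward, with lysis the likely but unproven explanation. No correction is established, so he should repeat the experiment, still anaerobically.

The alkali can stay. Each pellet needs 600 µL of 10% pyridine in 0.2 M NaOH for only 1–2 minutes, followed by immediate centrifugation. Only then should he bring pyridine to 20%, mixing 500 µL supernatant with 125 µL phosphate-buffered saline and 375 µL of his original reagent. Four scans within 15 minutes should agree before he adds dithionite.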